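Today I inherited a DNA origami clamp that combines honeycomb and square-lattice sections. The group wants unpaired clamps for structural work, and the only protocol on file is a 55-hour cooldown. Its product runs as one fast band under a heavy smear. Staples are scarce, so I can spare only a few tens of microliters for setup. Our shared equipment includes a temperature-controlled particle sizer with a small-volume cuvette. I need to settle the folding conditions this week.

My first need is to learn when this clamp actually folds. It may take only a few hours, with the rest of those 55 hours letting finished clamps stick together. I cannot simply borrow a 65 to 58 °C program from square-lattice struts, because a mixed-lattice design may fold lower.

The sizer can record static scattering intensity from about 20 µL, and that signal rises as the scaffold gathers staples. I will denature the normal mixture at 67 °C and watch for half an hour at each successive degree on the way down, treating early spikes as possible bubbles.

Wherever intensity jumps, I will note how long it takes to flatten. Quick steps get 10–30 minutes, and steps still rising get about an hour. My protocol will be 15 minutes at 67 °C, only those steps, then straight to 4 °C.

Intensity alone cannot tell me that I have monomers, and I cannot predict the yield gain. I will run a gel beside the old batch and image the fast band.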